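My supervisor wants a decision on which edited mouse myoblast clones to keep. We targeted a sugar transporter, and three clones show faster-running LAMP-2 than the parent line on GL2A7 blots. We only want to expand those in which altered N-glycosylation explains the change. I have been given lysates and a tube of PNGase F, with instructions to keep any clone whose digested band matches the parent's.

That rule needs visible bands, and GL2A7 will probably give me none after PNGase F. It can stop recognizing digested mouse LAMP-2, so I might discard good clones as degraded, or call two blank lanes a match.

Before anyone throws cells away, I need an antibody validated on the deglycosylated protein. I will try one directed at the cytoplasmic tail, after checking its isoform coverage. At 0.11 kDa per mature residue, plus leftover O-glycans, the product should sit around 40-50 kDa.

The evidence on GL2A7 is slim and labs disagree, so I will pilot both antibodies on parental lysate, digested and identically incubated without enzyme. I will also probe LAMP-1 with C54H11. A normal mock, shifted LAMP-1 and a tail-reactive band would pin a GL2A7 blank on recognition. A missing mock would make me suspect my handling or proteolysis.

Then I will digest all three clones beside the parent and keep those whose bands converge with it. Any clone without a readable band stays undecided.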